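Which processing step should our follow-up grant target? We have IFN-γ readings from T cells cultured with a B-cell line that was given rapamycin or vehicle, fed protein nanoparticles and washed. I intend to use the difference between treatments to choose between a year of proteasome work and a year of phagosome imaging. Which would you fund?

Fund neither until you know that processing changed. Although it induces autophagy, rapamycin can reduce IFN-γ after washout even with ready-made peptide, while viability, uptake and MHC-I appear intact. Evidence is limited, so check your line, budgeting for a drop.

Repeat with nanoparticles and minimal peptide at matched, subsaturating responses. Per experiment, compute ln(drug/vehicle) for nanoparticles minus ln(drug/vehicle) for peptide, then test that difference against zero. This assumes shared suppression is proportional. Pursue processing only if a difference remains that labelled-particle uptake cannot explain.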